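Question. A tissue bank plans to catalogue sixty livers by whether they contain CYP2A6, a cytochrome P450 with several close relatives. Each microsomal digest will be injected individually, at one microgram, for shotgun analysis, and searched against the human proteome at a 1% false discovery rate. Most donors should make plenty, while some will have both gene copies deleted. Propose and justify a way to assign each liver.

Model answer. The task is to turn detections into a yes or no for a protein surrounded by near copies. Under those conditions, absence need not give zero signal. Stray unique peptides can appear, possibly from earlier injections or from relatives' spectra being misread.

Accepting two unique peptides could therefore put deleted donors in the positive list, while demanding none for absence could leave the negative list empty. The rule must measure how extensive and how strong the evidence is.

Retain peptides matching CYP2A6 alone, and define the scorable region as all residues they cover in at least one liver. Recompute each liver's coverage as 100 × residues covered / scorable residues, since exported values usually include shared peptides. Plot this against the mean count of non-overlapping exclusive peptides spanning the region, and check that an abundant relative expected in every liver stays steady.

If the points form a continuum, report abundance. If they form two groups, set cutoffs in the gap and sequence representative donors. Assign livers with strong, almost unbroken coverage as present, and those with scattered traces as probably absent.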